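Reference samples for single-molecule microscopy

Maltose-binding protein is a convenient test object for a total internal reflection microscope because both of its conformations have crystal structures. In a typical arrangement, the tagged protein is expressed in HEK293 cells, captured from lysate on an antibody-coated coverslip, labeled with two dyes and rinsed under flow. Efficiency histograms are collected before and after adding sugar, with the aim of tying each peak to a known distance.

A narrow peak in sugar-free buffer does not establish that the molecules are open. Protein with a wild-type pocket can leave mammalian cells closed, apparently holding an endogenous ligand. Rinsing would quickly remove maltose, but this occupant can outlast both prolonged washing and ion exchange. Labeling that peak as open builds the whole conformational change into the calibration as an error.

The standard should therefore carry the pocket-weakening substitution W340A. Record its open histogram in buffer and its closed histogram in 10 mM maltose. The high concentration is necessary because the mutant's Kd is around 280 µM, and the bound fraction, [L]/(Kd + [L]), reaches 97% only at about that level.

Validate the assignment with two dye placements, one that shortens on closure and one that lengthens. A titration should shift them in opposite directions, saturating near the predicted values. If both sit motionless at their closed values, suspect an occupied pocket before faulty dyes. Support for this explanation is sparse and the ligand is unknown, so let the titration decide for each preparation.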